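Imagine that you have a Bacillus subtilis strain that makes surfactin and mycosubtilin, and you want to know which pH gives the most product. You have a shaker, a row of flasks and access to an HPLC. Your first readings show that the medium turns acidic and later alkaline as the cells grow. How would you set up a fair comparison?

You might choose MES for the acidic flasks and MOPS for the rest. However, 100 mM MES can lower production severalfold, and you would blame the pH. Put 100 mM MOPS alone in every buffered flask, accept slightly more drift, and record it. Then sample every 12 hours for at least 72, because surfactin can arrive late while mycosubtilin peaks and falls. The evidence against MES is narrow, so check your own strain by growing it in each buffer at the same starting pH.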